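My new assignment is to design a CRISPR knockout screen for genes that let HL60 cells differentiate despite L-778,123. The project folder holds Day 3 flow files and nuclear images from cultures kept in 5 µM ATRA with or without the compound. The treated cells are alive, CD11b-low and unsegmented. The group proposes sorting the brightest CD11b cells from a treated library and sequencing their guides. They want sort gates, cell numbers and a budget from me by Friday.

Before I cost anything, I need to know that there is a block to escape. Both observations in the folder are expected of differentiating HL60 cells kept in this compound. It suppresses segmentation, and it lowers surface CD11b, probably because membrane delivery relies on prenylated proteins. If the granulocytic program is already running, we could spend months collecting trafficking or drug-handling genes and calling them regulators of cell fate.

The first budget item will be a small test in the parental line.

1. I will grow cells with no treatment, compound only, ATRA with vehicle, and ATRA with compound.
2. I will keep a second copy of each ATRA culture, remove both agents after 24 hours, and continue in fresh medium. Our 5 µM dose makes that pulse sufficient.
3. On Day 3, I will confirm viability and quantify ITGAM, ITGB2 and JAML by RT-qPCR, alongside an ATRA-repressed gene and an unresponsive one. This is the deciding measurement.
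4. I will express each as 2^(−ΔΔCt), where ΔΔCt is the sample's target-minus-reference Ct less the same difference in untreated cells. I must show that the reference holds steady, because RNA content and ribosomal transcripts decline with differentiation.
5. I will compare surface markers and respiratory burst between continuous and pulsed cultures, treating nuclear shape as its own phenotype.

If the transcripts follow the ATRA control and stand well clear of untreated and compound-only cells, the screen's premise is wrong. I would then expect the pulsed cells to gain CD11b and burst while staying unlobulated. I want both findings, since expression doesn't prove function and recovery alone might reflect a block being lifted.

If viable cells also fail to induce the panel, a rescue screen becomes defensible, though it would need a readout independent of surface delivery. Partial induction has no established cutoff, so I'll weigh it against variation across separate experiments. The library order can wait until then.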